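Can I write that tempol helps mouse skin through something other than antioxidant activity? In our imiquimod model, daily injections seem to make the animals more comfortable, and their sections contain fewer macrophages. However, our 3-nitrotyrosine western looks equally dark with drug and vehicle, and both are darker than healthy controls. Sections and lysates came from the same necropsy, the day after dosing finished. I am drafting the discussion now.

That sentence would mistake an effect that has worn off for one that never happened. Improved pathology can outlast the dip in nitrotyrosine, which appears within half an hour of injection and has vanished by 24 hours. Your blot is just what a working antioxidant could produce.

Before discussing mechanism, run a cohort whose skin is snap-frozen 30 minutes after the last dose. Offset the injections so that every animal waits equally long, and keep vehicle and cream timing matched. Include healthy mice, plus drug and vehicle groups at 24 hours, since the supporting evidence is slim and the rebound is worth verifying.

Extract with 2% SDS and protease inhibitors, load roughly 50 µg, and express whole-lane density relative to GAPDH. Once you have confirmed the disease-related rise, test drug against vehicle within each time. An early decrease alone means transient suppression, compatible with less peroxynitrite but not proof of it.

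Probing your old lysates for carbonyls will not settle this, because they can stay elevated despite tempol.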